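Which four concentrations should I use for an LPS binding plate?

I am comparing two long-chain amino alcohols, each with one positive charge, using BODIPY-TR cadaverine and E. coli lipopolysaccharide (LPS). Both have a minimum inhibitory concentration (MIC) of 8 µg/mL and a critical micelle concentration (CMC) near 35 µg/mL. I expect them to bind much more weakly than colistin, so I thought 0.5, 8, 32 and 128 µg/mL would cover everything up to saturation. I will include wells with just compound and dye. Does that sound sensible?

I would use 1, 2, 4 and 8 µg/mL. A single charge on a long tail can displace a good share of the dye at only a quarter of the MIC, so your jump from 0.5 to 8 could skip most of the rise.

The bigger problem is that fluorescence can peak around the MIC and head downward from about double it. Your 32 and 128 µg/mL wells could read misleadingly low, and because the fall can be much steeper for one compound than another, you might pick the wrong winner.

The likeliest reason is that liberated dye packs into micelles made of compound and LPS, where it quenches itself. The drop can start at roughly half the pure compound's CMC, so being under 35 µg/mL is no protection. Your compound-and-dye wells have no LPS and may look perfectly fine. The affected wells need not be cloudy, either.

Here is how I would run it.

1. If you can, do a pilot with LPS at 1, 2, 4, 8, 16 and 32 µg/mL to see where the signal tops out.
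2. Run your four doses in replicate, with the same LPS, dye, buffer and incubation time as the pilot.
3. Read LPS plus dye (F0), each sample (F), and LPS plus dye with 60 µg/mL colistin (Fref). Your percentage response is 100 × (F − F0)/(Fref − F0). Colistin sets the scale, but it does not turn downward and cannot vouch for your range.
4. Look for decreases bigger than replicate error. Label them as suspected quenching, keep them on the graph and remove them from binding fits. Do not call the highest point saturation.
5. Convert to molar units and compare the compounds at the same concentration while both are rising. Slide the series lower if it peaks early, or add twofold steps if it is still small and climbing.

Treat this as a starting guess, because the evidence is slim and the micelle account is unproven. Lipophilicity and your compound-to-LPS ratio probably move the peak, which is why the pilot helps. I would not carry these numbers over to polycationic peptides or high-MIC compounds.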